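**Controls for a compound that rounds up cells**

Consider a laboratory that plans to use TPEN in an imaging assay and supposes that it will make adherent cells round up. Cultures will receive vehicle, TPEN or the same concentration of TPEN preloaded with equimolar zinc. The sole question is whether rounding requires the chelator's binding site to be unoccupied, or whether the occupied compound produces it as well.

Compare free and zinc-loaded TPEN directly, matching concentration, solvent and exposure time. Prepare the complex before it reaches the cells, and score shape and viability in all three groups.

This control becomes inadequate when it is used to name a metal. In aerated, zinc-free buffer, TPEN captures Cu(I) from a strong synthetic ligand because oxygen traps the copper as Cu(II), and zinc preloading blocks that capture. TPEN also depletes copper and manganese in copper-loaded fibroblasts. A claim about zinc would therefore call for further work, beginning with a selective copper chelator such as PSP-2 and its copper-loaded form.

Here the laboratory asks only whether the binding site must be empty. The answer holds whether free TPEN goes on to bind zinc, copper or manganese, so additional chelators are unnecessary.

If both forms cause similar rounding, the result gives no support to a requirement for free chelator. If only free TPEN does, conclude that rounding requires unoccupied chelator. The laboratory should proceed with its three groups as planned.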